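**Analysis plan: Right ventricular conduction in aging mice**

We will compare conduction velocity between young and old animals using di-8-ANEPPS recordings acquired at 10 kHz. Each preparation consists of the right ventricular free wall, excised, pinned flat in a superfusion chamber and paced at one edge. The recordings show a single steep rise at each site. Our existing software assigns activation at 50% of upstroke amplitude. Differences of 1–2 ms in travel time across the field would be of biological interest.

The excised wall has no septum beneath it. Half-amplitude timing becomes suspect in intact mouse hearts paced from the left ventricle, where septal light probably adds a slow second phase to right ventricular upstrokes and makes them appear roughly 2 ms late. That source is absent here, consistent with the single, well-resolved rises.

We will therefore use the 50% crossing as usual. We will calculate velocity from distance and activation time along the direction of propagation, obtain one mean per animal, and compare age groups, interpreting reliable differences as differences in conduction.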